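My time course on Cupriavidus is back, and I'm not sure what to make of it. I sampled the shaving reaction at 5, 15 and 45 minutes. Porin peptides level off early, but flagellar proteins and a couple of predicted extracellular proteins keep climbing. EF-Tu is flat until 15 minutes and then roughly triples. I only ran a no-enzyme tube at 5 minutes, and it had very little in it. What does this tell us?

Most likely you have good shaving early, with some lysis after 15 minutes. The porin plateau suggests accessible sites are quickly exhausted, while the late EF-Tu rise points to leakage.

The climbing flagellar and extracellular proteins could reflect shedding, continued secretion or slow digestion, so their attachment remains uncertain. Trypsin itself may also increase the release or recovery of soluble exported proteins. Your 5 minute control shows little early leakage, but can't tell you whether trypsin or incubation alone causes the later changes.

Check whether ribosomal proteins rise with EF-Tu, which would confirm lysis, and base your list on 5 minutes, with 15 as support. Next time, shave for 10 to 15 minutes with a matched no-enzyme tube. Filter both supernatants and digest them identically, since intact shed proteins otherwise go unseen and make the control look misleadingly clean. Even then, secreted proteins may appear only with trypsin, so list them separately as showing protease-dependent recovery, and stain intact cells if their location matters.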